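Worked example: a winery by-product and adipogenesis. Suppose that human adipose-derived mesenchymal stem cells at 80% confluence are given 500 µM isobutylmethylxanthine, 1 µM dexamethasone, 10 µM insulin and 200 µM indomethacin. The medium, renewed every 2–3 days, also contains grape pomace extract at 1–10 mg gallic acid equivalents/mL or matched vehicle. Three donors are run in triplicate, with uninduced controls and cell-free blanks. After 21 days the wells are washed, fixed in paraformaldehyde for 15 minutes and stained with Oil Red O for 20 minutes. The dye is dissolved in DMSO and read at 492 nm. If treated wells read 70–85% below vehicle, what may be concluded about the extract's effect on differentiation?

The absorbance comes at the end of a long chain. Cells must survive for 21 days, differentiate, store triglyceride and stay attached through washing and fixation. Only then can their droplets take up Oil Red O and release it into DMSO. The reading therefore reflects the number of cells remaining multiplied by the lipid in each, and nothing here separates those two quantities.

Survival is the weak link. Gallic acid has a molar mass of about 170 g/mol, so 1–10 mg equivalents/mL corresponds nominally to 6–60 mM. Polyphenols commonly begin to harm cultured cells at tens to hundreds of micromolar. At millimolar levels they oxidise in medium to generate hydrogen peroxide and quinones, while tannins precipitate serum proteins and damage membranes. Every feed renews the exposure. Dead cells leave with the spent medium and washes, so their lipid is either never made or discarded. Losing roughly three quarters of the cells would explain the entire result, and even the lowest dose could readily do that. The remaining 15–30% of the signal could be largely dye held by debris and plastic.

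Extract pigment or precipitate could also carry through to the DMSO, but this would tend to raise the absorbance, and the cell-free blanks partly account for it. Neither those blanks nor the vehicle and uninduced wells measure survival under treatment, and toxicity would reproduce well across all three donors.

The result shows only that treated wells retain less stain. Extensive cell death is the likeliest explanation, and specific inhibition of adipogenesis cannot be concluded. The concentration units should be checked, and the experiment repeated at doses shown to preserve viability over 21 days, probably in the low µg/mL range. Lipid should then be normalised to nuclear counts, since polyphenols can directly reduce tetrazolium reagents and make dying cultures appear viable.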